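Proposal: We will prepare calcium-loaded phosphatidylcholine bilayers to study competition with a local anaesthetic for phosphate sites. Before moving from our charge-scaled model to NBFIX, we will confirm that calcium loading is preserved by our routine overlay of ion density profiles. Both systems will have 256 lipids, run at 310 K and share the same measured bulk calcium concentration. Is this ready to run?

Review: Unequal depletion of the solution would be the standard criticism, but you match the measured bulk concentrations.

My reservation is that the test certifies occupancy from mere presence. Whenever a tally includes hangers-on, it runs high and can mask a real loss. In assays of bacterial uptake, for instance, outside bacteria that survive the antibiotic are scored as internal, and can obscure differences between strains.

Your outsiders are hydrated ions lying as deep as those on the phosphates. The overlay could pass while many sites stand empty, leaving the anaesthetic less competition than you intended.

Please revise before running. On phosphatidylcholine, NBFIX suppresses direct contact and binds much less calcium than charge scaling, even with a similar profile. Base acceptance on the number of ions within 0.325 nm of any phosphate or carbonyl oxygen, counted once each and expressed per lipid against bulk concentration. Overlay an experimental isotherm if you can. Should you later add phosphatidylserine, include its carboxylate oxygens and compare afresh, since NBFIX need not bind less there.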